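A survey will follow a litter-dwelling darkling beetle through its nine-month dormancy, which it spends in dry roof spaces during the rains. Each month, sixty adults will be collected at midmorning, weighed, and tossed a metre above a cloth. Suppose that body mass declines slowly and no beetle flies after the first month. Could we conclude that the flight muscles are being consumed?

The conclusion would rest on a failure to perform in a single setting, one that may lack the natural prompt for the performance. Such tests underestimate whatever depends on that prompt. Pigment cells cultured alone, for example, can ignore an extract that switches on their pigment genes once they receive a trace of the hormone normally supplied by neighbouring skin cells.

Here the beetle is the isolated cell, and the missing prompt is probably a reason to move. A dormant darkling beetle that is quite able to fly may make no response to being thrown. The survey could therefore record complete flightlessness in a capable population, and the falling mass would lend the error a plausible explanation. We could conclude only that tossing produced no flight.

Use the beetles' avoidance of wetness instead. Half cover an earthen tile with water in a plastic tray, leaving a wet surface surrounded by water and away from the walls, so that flying is the way out. Each month, put randomly chosen beetles on it in batches of about 20. Record the number flying out of the number tested within a fixed time, chosen in a pilot, and list water entries separately. Takeoff demonstrates ability. If none flies, try another escape stimulus, and dissect before claiming that muscle has been lost.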